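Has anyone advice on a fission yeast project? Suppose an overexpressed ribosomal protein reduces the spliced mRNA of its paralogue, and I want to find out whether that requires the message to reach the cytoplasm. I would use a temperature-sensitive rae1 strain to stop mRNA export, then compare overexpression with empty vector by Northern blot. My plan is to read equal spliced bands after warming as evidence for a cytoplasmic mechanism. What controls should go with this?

The most important control is the empty-vector band before and after warming. Two bands can look equal because both are almost gone. In budding yeast, blocking export with mex67-5 depletes spliced RPL22B and conceals its repression, while deleting the nuclear nuclease gene RRP6 reveals it again. Results differ between labs, and this is not established for your system, so measure your own transcript first.

Grow empty-vector rae1 cells at their permissive temperature, apply your planned shift, and normalise the spliced signal to a stable RNA such as signal recognition particle RNA. If there is room to measure a severalfold fall, leave rrp6 intact.

If the control approaches the detection limit, the first thing to try is an rrp6 deletion in the rae1 background, run alongside both single mutants. Accept it only if the deletion increases the signal and a known repressor brings it back down. Your ribosomal protein can serve if it represses before warming. Should either test fail, try a briefer shift or a different assay, without concluding that the mechanism is cytoplasmic.

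Next, choose the harvest from an empty-vector pilot at 15, 30, 60 and 120 minutes. You want plenty of spliced RNA, but little left over from the old cytoplasmic pool. That leftover fraction is about 2^(−t/h) after time t for half-life h, so three half-lives leave an eighth. Long incubations are a poor default, since three hours at 37°C sharply reduces spliced RPL22B in budding yeast lacking only Rrp6.

Measure the spliced and unspliced bands individually, because warming and loss of Rrp6 can move their ratio without your protein. Using normalised spliced signal S, calculate 1 − S(overexpression)/S(empty vector) within one strain, temperature and time, and set it against the unshifted value.

Then confirm retention in that strain by in situ hybridisation. If repression survives with the message held in the nucleus, conclude that it does not require export.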